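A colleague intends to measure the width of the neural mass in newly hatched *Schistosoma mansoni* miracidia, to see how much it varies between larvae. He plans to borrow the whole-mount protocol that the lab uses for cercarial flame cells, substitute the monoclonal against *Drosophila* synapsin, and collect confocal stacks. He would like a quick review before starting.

The flame cell protocol's Proteinase K treatment should go. It weakens synapsin staining in cercariae, possibly through epitope digestion, so anticipate the same risk in miracidia. An enzyme-free recipe works in both stages. Give the larvae 2 hours in 4% formaldehyde in artificial pond water, then 20 minutes in 1% SDS in PBS, with no post-fix. After rinsing, blocking and primary antibody, use peroxidase-conjugated secondary (1:100) for 2 hours at room temperature, wash for 2 hours and add fluorescein tyramide (1:50). He should switch to this preparation.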